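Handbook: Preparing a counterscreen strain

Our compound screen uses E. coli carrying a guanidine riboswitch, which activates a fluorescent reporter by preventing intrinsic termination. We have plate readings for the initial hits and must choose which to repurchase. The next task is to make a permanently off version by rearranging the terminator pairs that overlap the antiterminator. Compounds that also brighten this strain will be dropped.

1. Test each candidate's terminator with the aptamer and upstream antiterminator strand deleted, and require wild-type termination. Even four loop-end pair flips can cause leakage without altering pairing, GC content, or the U-tract, making the counterscreen misleading.
2. Draw candidates from two series, adding single flips across the stem from either end of the overlap. Larger jumps can miss a window only two or three flips wide, and its position must be measured for each switch.
3. Counterscreen with the smallest passing mutant that stays dark with and without guanidine, since this indicates that only antitermination was lost.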